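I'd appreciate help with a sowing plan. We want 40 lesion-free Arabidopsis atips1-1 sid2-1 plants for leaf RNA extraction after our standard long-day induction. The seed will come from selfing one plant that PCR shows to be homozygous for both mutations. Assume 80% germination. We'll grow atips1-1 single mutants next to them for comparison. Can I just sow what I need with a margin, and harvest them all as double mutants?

Yes, you can. Appearance misleads when the parent is heterozygous for sid2-1, because one copy prevents visible atips1-1 lesions and the clean offspring then include heterozygotes. Your parent is homozygous at both loci, so all its selfed offspring are double homozygotes. You need no dominance test or further genotyping.

Only germination affects the number. Fifty seeds would give 40 plants on average, so sow 60. That gives an expected 48, and subtracting two standard deviations, 2√(60 × 0.8 × 0.2), still leaves more than 41.

Raise both lines together for two weeks on half-strength MS medium in 12-hour days, then for at least a week on soil in 8-hour days. Shift them to 16-hour days, with both soil stages at 21°C and 45 µE/m²/s. The single mutants typically show lesions four days later. At your chosen time point, harvest 40 plants from the family and record them as double homozygotes.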